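Getting something to its destination can change a system, whatever it is supposed to do on arrival. For example, tiny disks of lipid and protein are used to carry growth signals to mouse blood stem cells, but empty disks can also expand the cultures. The reason is unknown. Measured against plain buffer, the signal seems stronger than it is.

The general difficulty is that the control removes the means of delivery together with the feature under study, so their effects are counted as one. The following case concerns plants.

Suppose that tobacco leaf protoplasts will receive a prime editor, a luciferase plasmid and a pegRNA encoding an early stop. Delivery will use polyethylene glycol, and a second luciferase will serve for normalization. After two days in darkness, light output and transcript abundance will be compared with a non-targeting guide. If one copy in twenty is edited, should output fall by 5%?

Here the cargo is the written edit, and the vehicle is the nickase that the guide positions on the gene. Non-targeting cells resemble the buffer wells, since nothing is brought to that site. Editing should remove roughly 5%, but the observed fall could be larger and be mistaken for better editing.

There is a specific reason to suspect this. In HEK293T cells, a targeted nickase can depress reporter protein with neither an edit nor a drop in mRNA. Whether protoplasts respond this way, and how strongly, must be measured, and a steady transcript cannot answer it. Give a matched batch the same pegRNA with Cas9 H840A nickase lacking reverse transcriptase. Its fractional loss against the non-targeting batch estimates the background. Extract DNA in parallel, and determine efficiency by deep sequencing, counting only exact edits among all aligned reads.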